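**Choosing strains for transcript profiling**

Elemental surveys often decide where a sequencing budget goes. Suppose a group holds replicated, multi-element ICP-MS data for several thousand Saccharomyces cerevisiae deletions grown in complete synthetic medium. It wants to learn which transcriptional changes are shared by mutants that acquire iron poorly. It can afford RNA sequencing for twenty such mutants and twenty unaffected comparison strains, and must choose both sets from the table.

The comparison is only as sound as its group assignments. Dividing strains by iron content can put uptake mutants among the controls, because nutrient-sufficient cells may maintain Fe, Cu, Co, Mn and Zn while only molybdenum climbs.

Normalize for biomass and plate and compute Z = (strain value − reference median) / robust standard deviation. Nominate strains with Mo above roughly 3.5, or with Fe or Cu below −3.5. Both routes matter, since the isolated Mo rise is known from one screen, whereas other laboratories report iron or copper losses. Inspect the fet3, ftr1 and ctr1 entries to learn which signals this dataset carries.

Interpret elevated Mo initially as iron deficiency, which may be secondary to poor copper supply. Mitochondrial dysfunction, often accompanied by low K and Mn, is the principal competing explanation and would bring its own expression changes. Before sequencing, therefore, test chelator sensitivity, rescue by iron or copper, and glycerol growth with and without supplements.

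Choose comparison strains that are normal for all three elements, and test them under chelation too, because many iron-related deletions leave Mo unaltered.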